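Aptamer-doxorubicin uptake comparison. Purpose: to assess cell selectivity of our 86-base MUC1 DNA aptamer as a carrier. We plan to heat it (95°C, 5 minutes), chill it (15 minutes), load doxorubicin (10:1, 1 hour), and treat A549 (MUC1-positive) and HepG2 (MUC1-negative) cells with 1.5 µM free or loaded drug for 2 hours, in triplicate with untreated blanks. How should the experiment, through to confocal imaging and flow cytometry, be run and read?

Your main chemical risk is that intercalation could distort the aptamer enough to weaken MUC1 binding. However, doxorubicin favours paired GC-rich stems and tends to stabilise them, while recognition usually relies on loops. Since you fold first and load afterwards, substantial loss of binding is unlikely.

Unbound drug would matter more, because it enters both lines. Taking 10:1 as drug to aptamer, you will have 150 nM aptamer, so confirm that doxorubicin fluorescence is largely quenched at that ratio and stays so in your treatment buffer. Modest leakage would narrow the selectivity without erasing it.

Go ahead, folding before loading in a physiological buffer and protecting the drug from light. Treat similarly dense cultures for 2 hours at 37°C, ideally without serum, then wash. For confocal, fix briefly, counterstain nuclei and use identical settings, exciting at 488 nm and collecting around 560–620 nm. For flow, detach, keep cold and promptly record at least 10,000 single cells. Subtract each line's blank from its median fluorescence, then compare loaded-to-free ratios between lines. Expect free drug to label both, with loaded drug retaining much of its signal in A549 but dropping clearly in HepG2. That supports cell-selective delivery, and a loaded scrambled sequence would test whether it is sequence-specific.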